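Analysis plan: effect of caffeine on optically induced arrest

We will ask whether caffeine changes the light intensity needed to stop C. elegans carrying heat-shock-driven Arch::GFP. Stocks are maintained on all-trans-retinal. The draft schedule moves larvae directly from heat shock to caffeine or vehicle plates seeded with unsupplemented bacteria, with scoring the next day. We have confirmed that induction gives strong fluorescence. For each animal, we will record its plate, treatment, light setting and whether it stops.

Arch becomes functional only when retinal supply overlaps with accumulated protein. Free retinal appears to become insufficient about 6 hours after withdrawal, while induced activity needs about 12 hours to develop fully. The draft schedule would leave both arms essentially unresponsive, which could be mistaken for caffeine having no effect. Selecting fluorescent animals would not prevent this, because unloaded Arch::GFP is similarly bright. We therefore amend the plan as follows.

1. We will heat shock late L4 larvae at 37°C for 30 minutes and let them recover in darkness at 20°C on bacteria containing 500 µM all-trans-retinal.
2. Transfer to caffeine or vehicle will wait until 24 hours after induction. Loaded Arch can work for at least a day without further retinal. Any transfer between 3 and 24 hours will require its own pilot.
3. We will confirm responsiveness just before transfer and score both arms 6 hours later. Matching these times matters because responses largely fade by the third day.
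4. We will express 550 nm intensity as power divided by illuminated area and test a series from 0 to 16 mW/mm². In vehicle animals, we expect about half to stop at a few mW/mm² and nearly all at the top.
5. Each batch will include continuous-retinal and never-retinal controls. Vehicle animals should resemble the former.
6. Any batch accidentally induced without retinal will be fed it at 24 hours for at least 3 hours and analyzed separately. Fluorescent nonresponders will also receive a 3-hour feed and a retest, with recovery pointing to missing cofactor.
7. We will estimate the intensity that stops half the animals in each arm and compare these estimates across independent batches.

The timing evidence is thin, and depletion is inferred from behavior, so the controls will verify the schedule in our line. Continued movement will not be taken as proof that no silencing occurred.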